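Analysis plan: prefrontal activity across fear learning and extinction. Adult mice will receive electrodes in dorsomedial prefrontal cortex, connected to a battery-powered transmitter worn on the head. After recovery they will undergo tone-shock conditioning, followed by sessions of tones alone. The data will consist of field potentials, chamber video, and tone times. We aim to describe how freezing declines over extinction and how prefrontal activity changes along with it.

The cohort will not be committed until a pilot shows that freezing is scorable. Even adult males may prop a transmitter on the floor or wall, nose down or head tilted, which makes freezing and rest look the same. Calibration against observers cannot fix this, because they share the uncertainty. Including such bouts could hide extinction, while excluding them removes true freezing. The evidence is limited and qualitative, with no established safe weight or benefit of habituation, so we will test our own equipment.

**Hardware.** We will weigh everything, including battery, connector, and cement, and adopt the lightest, lowest, best-centered arrangement.

**Pilot.** Habituated, unconditioned mice will be filmed for a whole session with and without the transmitter. A side camera will reveal propping that overhead views can miss. We will compare locomotion, immobility, and time propped. If the device causes propping or adds immobility beyond day-to-day variation, we will lighten it or move to a counterbalanced tether with a commutator, then repeat the pilot.

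**Scoring.** Once posture is normal, we will calibrate a motion threshold against human labels. After conditioning, immobility must be low at baseline and rise with tones. Ambiguous time will be listed separately, and conclusions tested with it counted as freezing and as rest.

**Fallback.** If ambiguity stays common, no freezing will be reported from equipped mice. A device-free cohort will provide it under an identical protocol. Recordings will be compared between tones and baseline, sacrificing alignment to individual bouts.

**Oscillations.** To find strong 4 Hz episodes, we will apply a zero-phase 2–6 Hz filter and take the Hilbert amplitude envelope. Episodes are times above the median plus one median absolute deviation, both calculated before the first tone. We will verify a distinct spectral peak and a rise in the ratio of 2–6 Hz to 1–100 Hz power during conditioned tones. Episodes will be described only as a neural state. They are not a validated freezing detector, and using them to claim prefrontal coding of freezing would be circular.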